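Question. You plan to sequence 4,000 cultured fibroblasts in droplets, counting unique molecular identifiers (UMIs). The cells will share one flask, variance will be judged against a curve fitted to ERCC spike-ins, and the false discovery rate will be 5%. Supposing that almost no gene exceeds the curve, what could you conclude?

Model answer. The threshold comes from one kind of material and judges another. Such rules carry their source's properties along: a moisture percentage that suits earthworms in artificial soil leaves natural soils too dry, because finer pores grip the water.

Here synthetic RNA sets expectations for cellular RNA. For unknown reasons, spike-ins can be much noisier, so real variation could lie beneath their curve. Uniformity would be an unsafe conclusion.

Technical noise in endogenous genes can be almost Poisson once droplet totals are accounted for. Exclude the spike-ins, divide counts by each cell's endogenous total, and compare each gene's depth-weighted variance with its Poisson expectation, fitting nothing. Since laboratories' results differ, check that genes follow this baseline in droplets that all receive the same RNA solution.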